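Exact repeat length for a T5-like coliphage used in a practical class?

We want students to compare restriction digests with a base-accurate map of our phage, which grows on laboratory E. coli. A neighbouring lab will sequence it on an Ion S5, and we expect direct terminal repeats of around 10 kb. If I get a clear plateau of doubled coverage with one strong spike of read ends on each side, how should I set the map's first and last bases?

**Best answer**

The natural first move is to call the two spikes the termini, especially if they line up with the plateau. Treat them as approximate. In Bacillus phages with long direct terminal repeats, Ion Xpress Plus libraries run on the PGM can give a dominant, recurring spike about 75 bp inside a true end, so the calculated repeat is too short. Whether this happens with a coliphage on your setup is unsettled, so assume neither that the spikes are exact nor that adding 75 bp corrects them.

Run-off Sanger sequencing places the ends without relying on the library, and you can start with just two reactions.

1. Check that reads bridge the ends of the contig, and locate the plateau where the assembler has merged the repeat copies.
2. Match its edges to the strongest 5′ and 3′ read-edge positions to get two candidates.
3. For each candidate, design a primer that starts 150–250 bp inside the repeat and points outward. Do both, because getting one end right does not show that the other is right.
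4. Submit DNA extracted from phage particles for direct Sanger sequencing. Do not amplify it first, since you need the original molecular ends.
5. Find where each trace falls to about half strength and shows an extra A. One repeat copy ends there while the other continues into the genome, and Taq adds the untemplated A as it runs off. Call the base before that A. If neither feature is present, walk further with another primer or mark the end unresolved.
6. On the collapsed assembly, subtract the left confirmed coordinate from the right and add one to get the repeat length.

Any handout needed sooner can give the read-derived length as a likely minimum. Keep back some virion DNA when you send the sample, and number the final class map from the two run-off positions.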